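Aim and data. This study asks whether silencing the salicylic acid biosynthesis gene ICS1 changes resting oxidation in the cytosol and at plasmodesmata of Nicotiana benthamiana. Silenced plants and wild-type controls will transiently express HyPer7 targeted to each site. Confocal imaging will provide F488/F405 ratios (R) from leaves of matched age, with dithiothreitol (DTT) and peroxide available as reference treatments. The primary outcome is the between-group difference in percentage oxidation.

Reference validation will precede group comparisons. Salicylic acid depletion can make DTT oxidise HyPer7 even when resting ratios look normal, so automatic use of group-specific DTT minima could make silenced plants appear falsely reduced. Because supporting evidence is narrow and the mechanism inferred, we will test every group and compartment.

DTT at 10 mM will be eligible only where it lowers R relative to mock at three minutes. Compartment-matched ascorbate peroxidase (APX) will be eligible only where it lowers R relative to an enzyme-free control. The two will never be combined. Rmin will come from the eligible treatment giving the largest reproducible decrease.

Rmax will be read three minutes after 10 mM peroxide in leaves without added APX, with saturation confirmed over 0.1–10 mM. We will calculate the operational index 100 × (R − Rmin)/(Rmax − Rmin).

If either group lacks a minimum, both will use wild-type endpoints, labelled wild-type-referenced. Should maxima also differ, we will report ratios relative to wild-type mock. Resting means outside the endpoints, or differences absent from raw ratios, will trigger re-examination of the references.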